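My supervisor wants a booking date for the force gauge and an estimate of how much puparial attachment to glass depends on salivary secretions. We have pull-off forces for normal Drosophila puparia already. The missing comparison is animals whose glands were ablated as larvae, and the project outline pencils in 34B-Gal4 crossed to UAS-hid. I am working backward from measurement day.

That cross would leave me nothing to pull. With hid, 34B gives no surviving larvae, and neither do AB1, C147 or T155, probably owing to expression in essential organs. I'll substitute GawB-derived hsp70-Gal4, whose constant gland activity permits ablation and pupariation without heat shock. I'll rear at 25°C, always under 30°C, on fresh yeast paste kept wet. Reporter-only controls need the same diet and new force readings. Since yield and delay are uncertain, I'll book the gauge once a pilot confirms missing glands and shows when puparia appear.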